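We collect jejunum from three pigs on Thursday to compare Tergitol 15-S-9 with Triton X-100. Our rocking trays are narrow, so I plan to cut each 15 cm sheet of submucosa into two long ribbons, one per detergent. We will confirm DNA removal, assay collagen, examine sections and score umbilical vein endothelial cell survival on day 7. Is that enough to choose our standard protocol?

Cut across the gut instead. Smooth and wrinkled regions run alongside each other, so long ribbons can be different materials even when DNA, collagen and sections agree. Day-7 endothelial survival can be some 40 percentage points better on smooth tissue, enough to flip your choice.

Check that every piece contains both textures, photograph it and assign its detergent randomly within each pig. Seed smooth and wrinkled samples separately. Calculate each pig's detergent difference within each texture, then report means with confidence intervals across pigs. Merge the textures only if those differences agree.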